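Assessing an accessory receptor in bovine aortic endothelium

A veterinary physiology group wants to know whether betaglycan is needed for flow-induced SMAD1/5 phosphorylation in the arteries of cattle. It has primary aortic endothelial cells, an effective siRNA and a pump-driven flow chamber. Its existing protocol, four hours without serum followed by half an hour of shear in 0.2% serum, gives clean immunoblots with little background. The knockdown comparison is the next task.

The choice of medium matters most. Arterial cells are continuously supplied with BMP9 and BMP10, whereas cultured cells obtain them from serum. When these ligands run short, a protein that merely assists their capture can appear indispensable.

Ligand in the medium equals the serum fraction times the concentration in undiluted serum. Taking BMP9 as 0.5–15 ng/mL gives 1–30 pg/mL at 0.2% serum and 100–3,000 pg/mL at 20%. ALK1 is half-maximally activated near 50 pg/mL, so 2% is borderline and 20% is the sensible choice. Check each lot by seeing whether extra BMP9 still increases the signal.

Duration also matters. In human umbilical vein cells, Endoglin depletion weakens the early response in low serum, leaves it apparently intact in rich medium, and elevates pSMAD1/5 after a day in rich medium. That pattern has limited support, all from culture, and bovine betaglycan needs its own test.

1. Grow control and depleted cells to confluence in complete medium with 20% serum. Use it throughout, without starvation, for flow and static slides.
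2. Apply 1 and 30 dyn/cm². Precede long high-shear runs with one hour at 2.5 dyn/cm² and 30 minutes each at 5, 10 and 20.
3. Harvest separate slides at 30 minutes and 24 hours for pSMAD1/5 blots and for ID3 and EDN1 transcripts.
4. Run the existing starvation protocol alongside, with and without added BMP9, since serum contains many other factors.
5. Include long runs in medium pretreated for 30 minutes with 50 ng/mL ALK1-Fc. This trap should remove any excess signal driven by BMP9 or BMP10.
6. Check adaptation at 24 hours. The human benchmark is alignment, more KLF2 and less pSMAD1/5 at high shear than at low shear.

Compare depleted cells with controls within each condition. Propose a physiological requirement only if the defect persists in rich medium.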